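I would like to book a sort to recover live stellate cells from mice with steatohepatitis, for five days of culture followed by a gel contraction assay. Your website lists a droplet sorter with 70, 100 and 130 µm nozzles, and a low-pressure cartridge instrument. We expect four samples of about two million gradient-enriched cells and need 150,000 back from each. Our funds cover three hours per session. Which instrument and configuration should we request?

Request the droplet sorter with the 130 µm nozzle at about 10 to 12 psi, which is gentle on large, fragile stellate cells. At 1,500 to 2,000 events per second, eight million cells take roughly 70 to 90 minutes, leaving time for debris, gating and washes. Ask for the nozzle to be stabilized before your slot.

- Sort in purity mode on retinoid autofluorescence, using UV or 405 nm excitation and a 450/50 filter. This can miss the most activated, retinoid-poor cells.
- Use a far-red viability dye, since DAPI overlaps with retinoid, and CD45 to exclude autofluorescent macrophages.
- Bring cells cold and filtered through 70 µm mesh, at two to three million per mL with DNase.
- Collect into medium with 20% serum.

If you use a choline-deficient high-fat diet (CDAHFD), leave FITC free to distinguish droplet-rich, green-autofluorescent cells, apparently a stellate subset. These livers can also carry bacteria, probably from the gut, so include penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) from digestion through culture, controls included.

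You need 7.5% of the input back, so at 50% recovery, at least 15% must fall in your gate. Check this in a short pilot, and culture those cells to confirm that they stay clean, attach and contract.

The 100 µm nozzle at about 20 psi is the alternative if debris makes the run too long, but 70 µm is too harsh. I would move to the cartridge instrument only if pilot survival is poor, after checking its violet laser, run time and cartridge costs.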